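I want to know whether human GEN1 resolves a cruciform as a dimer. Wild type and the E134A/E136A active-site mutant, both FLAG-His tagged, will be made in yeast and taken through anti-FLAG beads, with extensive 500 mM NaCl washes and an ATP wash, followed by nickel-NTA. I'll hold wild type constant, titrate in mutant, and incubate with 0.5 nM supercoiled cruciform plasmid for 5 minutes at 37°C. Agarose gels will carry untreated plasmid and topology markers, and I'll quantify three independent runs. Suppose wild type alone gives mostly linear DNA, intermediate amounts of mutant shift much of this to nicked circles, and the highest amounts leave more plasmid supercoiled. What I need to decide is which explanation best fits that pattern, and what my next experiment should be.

I start from the topology. Two coordinated cuts give linear DNA, whereas one cut followed by release relaxes the plasmid and lets the cruciform reabsorb, trapping a nicked circle. Mixed dimers should therefore nick, and mutant-only dimers should protect. If GEN1 cut both strands as a monomer, competing mutant would simply replace linear DNA with supercoiled.

Could the purification deliver a yeast nuclease along with the mutant? The beads and nickel resin can retain host proteins, but a contaminant would have to survive both, plus the salt wash that disrupts electrostatic associations and the ATP wash that releases chaperones. It would then have to nick much of the plasmid in five minutes. More tellingly, its dose rises with the mutant, yet my highest doses preserve supercoils. Mutant bound at the junction could shield that site, but hardly the whole backbone, so I find contamination unlikely.

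What else comes along? Salt, imidazole, glycerol, FLAG peptide or traces of nickel could rise through the titration and slow cleavage or alter cruciform stability. To mimic this pattern, they would have to uncouple the two cuts at intermediate doses and block the first at high doses. That is a lot to ask of diluted storage buffer, and matching its volume removes most of the concern. The small tags are identical on both proteins, and the untreated lane reveals nicking from plasmid handling.

My best explanation is that GEN1 acts as a dimer on the cruciform, with each subunit cutting one strand, although this doesn't show that it is dimeric in solution. Next I would isolate the nicked circles and map the breaks, including mutant-alone and cruciform-free plasmid reactions at matched buffer volumes. I expect one nick per molecule, on either strand at the normal resolution sites, appearing only when both wild type and the cruciform are present.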